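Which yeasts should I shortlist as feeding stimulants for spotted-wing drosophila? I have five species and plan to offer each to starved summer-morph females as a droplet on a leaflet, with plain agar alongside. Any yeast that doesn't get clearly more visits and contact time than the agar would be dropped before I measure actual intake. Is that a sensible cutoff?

Test each yeast against topped-up water as well as agar before dropping any, and run agar against topped-up water too. Allow about eight arenas per combination, with matching droplet volumes.

Your cutoff assumes that flies ignore agar. In laboratory leaf assays, however, hungry females stop at it at least five times as often as at water, and their total stay is more than ten times as long. Agar might be a weak bait itself, though that's only speculation. With summer morphs, yeast can average roughly twice agar's contact time and still not clearly beat it, so you risk discarding useful candidates.

This behavior is known for about 12% agar and one strain, so start at that concentration and let the blank-only pairing show what your colony does. Don't deduct its counts from the yeast arenas, as interest in agar varies with what else is offered.

If the blanks attract similar attention, shortlist using replenished water. If a yeast beats water but not agar, report both results and keep it for the intake measurements.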